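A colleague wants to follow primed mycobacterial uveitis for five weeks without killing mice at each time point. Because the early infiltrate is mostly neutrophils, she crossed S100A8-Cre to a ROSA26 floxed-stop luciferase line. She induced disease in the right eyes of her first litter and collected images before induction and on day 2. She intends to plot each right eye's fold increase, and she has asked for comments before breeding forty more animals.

The most important change is to use LysM-Cre (Lyz2-Cre). S100A8-Cre looks better matched to the biology, but it can give no reliable difference between the eyes of a living mouse even when roughly four fifths of ocular leukocytes are neutrophils. The inflamed globe may glow once removed, yet fail to stand out in the animal. Light from skin may hide it, or neutrophil oxidants and proteases may impair luciferase. Neither explanation has been tested.

She should also drop the fold increase. Background is high and shifts between sessions, so brightening of the whole head would be counted as disease. I would proceed as follows.

1. Breed a small LysM-Cre reporter pilot, preferably albino, and include sham-injected controls.
2. Take baseline images, and exclude mice whose ocular signal is more than two standard deviations from their genotype's mean.
3. Inject luciferin from a single aliquoted batch ten minutes before imaging. Dilate the pupils with phenylephrine, and cover the ears and snout.
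4. Average three or four exposures, starting at three minutes each and adjusting for brightness. Expect repeats to differ by up to about a fifth.
5. Measure both eyes and the fur on top of the head. For every session, calculate D = (right eye flux − left eye flux) / fur flux.
6. Confirm uveitis by optical coherence tomography. Expand the colony only if D exceeds baseline and sham values and follows the course seen by flow cytometry.

The evidence favoring LysM is thin, so her existing litter makes a useful check. If its inflamed eyes lack contrast, she should image the globes with periocular tissue removed. A difference that appears only then suggests masking.

LysM labels myeloid cells broadly, so she will need flow cytometry for the neutrophil share. D remains a relative index that neither counts cells nor separates inflammation inside the eye from inflammation around it.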